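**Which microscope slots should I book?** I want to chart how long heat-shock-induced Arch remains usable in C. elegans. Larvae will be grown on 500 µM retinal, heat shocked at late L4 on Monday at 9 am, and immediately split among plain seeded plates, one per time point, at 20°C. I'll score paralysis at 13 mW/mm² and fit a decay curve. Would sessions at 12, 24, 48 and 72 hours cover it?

**Best answer:** There are two clocks in this design, one for a supply running down and one for its recipient building up, and you start them together. If the first is faster, there may never be a working product whose lifetime you could measure.

For you, these are free retinal and Arch. Retinal seems to become insufficient within roughly 6 hours of withdrawal, although that is inferred from behaviour. Arch, even in well-fed worms, stops only about 5% at 6 hours, half at 9, and 90% at 12. With feeding confined to the time before induction, expect essentially no paralysis. Your curve would be flat from the first session, and you might conclude that Arch had already decayed.

The slots are sensible, provided that retinal is supplied while the protein is present. Seed all the time-point plates with bacteria containing 500 µM retinal and keep them dark. Expect a strong response on Monday evening and Tuesday morning, falling to about a fifth of the worms by Thursday. If you also want the lifetime off retinal, transfer a separate set on Tuesday at 9 am, a full 24 hours after induction. Their Arch will be loaded by then, and should still be working on Wednesday morning.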